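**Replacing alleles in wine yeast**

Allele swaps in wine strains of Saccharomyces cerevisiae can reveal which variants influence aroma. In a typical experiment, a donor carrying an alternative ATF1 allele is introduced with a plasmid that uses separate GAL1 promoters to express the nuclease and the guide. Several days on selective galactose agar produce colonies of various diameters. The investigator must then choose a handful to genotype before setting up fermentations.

With this plasmid layout, choose small colonies that stand well apart, even when the new allele should have no effect on growth. Two copies of the GAL1 promoter allow the plasmid to recombine internally, which probably disables editing and relieves the cell of its cost. The largest colonies are consequently the poorer candidates. Confirm every chosen clone by PCR and sequencing, and genotype a few large colonies for comparison when using an unfamiliar vector. Always consult the map first, because single-GAL1 plasmids also produce varied diameters, and there size is not known to predict editing.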